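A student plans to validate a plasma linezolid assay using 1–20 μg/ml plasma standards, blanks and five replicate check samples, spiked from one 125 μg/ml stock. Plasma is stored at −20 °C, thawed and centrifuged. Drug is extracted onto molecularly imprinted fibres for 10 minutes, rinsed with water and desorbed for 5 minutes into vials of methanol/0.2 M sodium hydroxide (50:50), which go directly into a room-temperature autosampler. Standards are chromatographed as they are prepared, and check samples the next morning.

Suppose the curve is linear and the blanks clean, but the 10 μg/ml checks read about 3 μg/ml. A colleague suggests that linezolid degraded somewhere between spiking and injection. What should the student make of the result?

A 70% shortfall needs an explanation that affects the checks much more than the standards. Both come from one stock, so an error in its concentration would cancel, as would consistently incomplete extraction. The clear difference is the wait before injection.

Loss during frozen storage or thawing is conceivable, but linezolid is generally stable in plasma under these conditions. Its modest protein binding also makes substantial loss with the centrifuged precipitate unlikely. Neither should approach 70%.

The autosampler vial is a very different environment. The desorption mixture contains 0.1 M sodium hydroxide in 50% methanol, and nothing neutralises it. Linezolid's oxazolidinone ring is a cyclic carbamate that strong base opens, and its acetamide can also hydrolyse. The intended five-minute exposure therefore continues all night for the checks, whereas the standards are injected promptly. Falling from 10 to 3 μg/ml takes about 1.7 half-lives, which over roughly 16 hours implies a half-life near nine hours. That is chemically plausible, and at that rate a standard injected within 15 minutes would lose only about 2%. The curve would remain linear and the blanks clean.

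The colleague is very probably right, with the loss occurring in the alkaline extract. The run fails validation, but does not show that linezolid is unstable in plasma or that the fibres extract poorly. The student should split a fresh extract, inject one portion immediately, and hold the others overnight with and without neutralisation. Only the alkaline portion should fall substantially, probably with new, earlier-eluting peaks. She should then neutralise all extracts immediately after a timed desorption, or validate a base-free solvent, establish autosampler stability over the longest run, and repeat the validation with standards and checks interspersed. A correction factor would be unreliable because the loss depends on each vial's waiting time.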